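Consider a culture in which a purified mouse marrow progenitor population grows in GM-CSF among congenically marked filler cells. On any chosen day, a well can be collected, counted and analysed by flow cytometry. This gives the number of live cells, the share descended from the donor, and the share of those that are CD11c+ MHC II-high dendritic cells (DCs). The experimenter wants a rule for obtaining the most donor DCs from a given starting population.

The DCs present on a given day are those that have formed, minus those that have been lost. Their number peaks when formation stops outpacing loss, so the peak depends on how long the starting cells take to differentiate.

Monocyte-dendritic cell progenitors (MDPs) get there quickly, and their DCs peak by about day 7. Granulocyte-monocyte progenitors (GMPs), although committed, appear to pass through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors. Their DCs peak after the second week. More input cells or more GM-CSF may raise the curve, but should not be expected to shift it earlier. The customary harvest at days 6–9 therefore fits MDPs and comes one to two weeks too soon for GMPs.

The quantity to maximise follows from the measurements. Live cells multiplied by the donor fraction gives donor cells, so:

Donor DC yield = live cells × donor fraction × DC fraction among donor cells.

The last factor can rise while the product falls, so it cannot choose the day alone. The procedure follows from these points.

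1. Provide for 21 days, seeding 500–1,000 progenitors and 50,000 filler cells per well in 48- or 24-well plates.
2. Sustain the culture by replacing half the GM-CSF medium every three to four days.
3. Evaluate yield in replicate wells on days 7, 14, 17 and 21, and take the maximum. Without such counts, use about day 7 for MDPs and days 16–21 for GMPs.
4. Pipette gently to leave adherent macrophages, then sort live donor CD11c+ MHC II-high cells.
5. Confirm that late GMP-derived DCs are mostly CD32b-positive, checking that the CD16/32 block does not mask the stain. Aged MDP-derived DCs also express CD32b, so it cannot establish origin.

The dates rest on one laboratory's work and need checking in your medium. They should not be assumed for human cells, FLT3 ligand or added IL-4.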